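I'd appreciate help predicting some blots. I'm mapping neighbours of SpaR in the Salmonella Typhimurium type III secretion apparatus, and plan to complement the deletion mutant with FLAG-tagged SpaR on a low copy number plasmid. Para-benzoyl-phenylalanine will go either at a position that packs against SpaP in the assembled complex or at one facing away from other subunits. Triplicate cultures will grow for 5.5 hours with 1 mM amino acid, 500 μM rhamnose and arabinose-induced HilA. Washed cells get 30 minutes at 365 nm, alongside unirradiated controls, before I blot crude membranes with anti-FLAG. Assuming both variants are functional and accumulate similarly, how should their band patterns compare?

Excited benzophenone reacts with C–H bonds within a few ångströms, so the pattern should mainly reflect what touches each substituted position. Because the blot detects FLAG, you will see free SpaR and anything covalently joined to it.

One concern is that plasmid expression could leave surplus SpaR unassembled, producing contacts that don't occur in the apparatus. To spoil the comparison, that pool would have to generate strong, discrete adducts of its own. Here the plasmid is low copy, amber suppression usually reduces full-length yield, there is no native SpaR competing for assembly, and HilA induces the partner subunits. Both variants also function and accumulate similarly. Any modest surplus should mostly add to the free band or give faint background in both samples.

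The other consideration is that an outward-facing residue still has neighbours, probably lipids. Lipid adducts add only about 1 kDa, however, so they might broaden the monomer band but would not resemble a SpaP crosslink.

I'd expect both unirradiated samples to show essentially one band of similar intensity. SpaR is roughly 29 kDa before tagging, though such a hydrophobic protein often runs below its calculated mass. After UV, the interface variant should retain that band and gain a distinct, weaker one corresponding to SpaR plus the roughly 25 kDa SpaP. That is about 55 kDa by mass, and perhaps 40 to 50 kDa on the gel. The outward-facing variant should look much like its unirradiated control, with no comparable shifted band. Each SpaR carries one crosslinker, so expect one main adduct and no ladder. That dependence on both UV and position would support the predicted contact, and mass spectrometry or a separate tag on SpaP would confirm the partner's identity.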